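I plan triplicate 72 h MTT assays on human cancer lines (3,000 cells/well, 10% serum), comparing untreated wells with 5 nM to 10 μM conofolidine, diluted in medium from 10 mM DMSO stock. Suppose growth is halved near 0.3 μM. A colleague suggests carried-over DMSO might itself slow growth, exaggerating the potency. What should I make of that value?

Your untreated wells contain no DMSO, so they could look perfect while a solvent effect was credited to conofolidine. The question is how much solvent reaches the wells that determine your value. Going from 10 mM to 10 μM is a thousandfold dilution, which leaves 0.1% DMSO at the top dose. Because you dilute in medium, the solvent falls along with the compound, and at 0.3 μM it is only 0.003%.

Most cancer lines tolerate 0.1% for 72 hours with little change, and halving their growth usually takes roughly 1 to 2% or more. Your midpoint is several hundredfold below that. Even an unusually sensitive line might lose only a little signal at the highest dose, which would barely move the point where the curve crosses 50%.

The other thing untreated wells cannot reveal is a change in MTT reduction per cell. Arrested cells can enlarge and keep making formazan, while metabolically impaired cells make less. This can shift an MTT midpoint somewhat relative to a cell count, but it is an ordinary limit of the assay, and nothing you describe suggests a large distortion. It mainly means that you cannot tell killing from slowed division with this measurement alone.

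I would take about 0.3 μM as the real half-inhibitory concentration of conofolidine in those lines, and report it as a 72 hour MTT value at 3,000 cells per well in 10% serum. DMSO carryover is far too small to have exaggerated it meaningfully. A few wells with 0.1% DMSO would document that for your colleague, and I would expect them to match the untreated wells.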